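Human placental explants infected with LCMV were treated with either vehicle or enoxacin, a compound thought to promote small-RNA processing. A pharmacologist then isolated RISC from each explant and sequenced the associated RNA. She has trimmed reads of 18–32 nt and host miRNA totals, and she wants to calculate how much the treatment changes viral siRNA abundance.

Write each explant's viral 21–23-nt count as S + E, where S represents candidate siRNAs and E represents end fragments. E exists because LCMV 5′ ends yield abundant, apparently Dicer-independent RNAs that peak at 20 nt but include longer forms. Isolating RISC does not eliminate them.

If treatment doubles S alone, the observed ratio is (2S + E) ÷ (S + E), which approaches one as E grows. A change in E could equally imitate a drug effect. Deleting the termini would not solve this, because likely siRNAs gather there too.

What distinguishes E is a terminal start preceded by a non-templated G. Align locally to human and complete viral references, permitting three soft-clipped bases and including them in length. Count multimappers once. Assign reads with that signature to E, remembering the trailing C in reverse-strand records and checking whether the reference already contains the base.

Compare treatments using 1,000,000 × S ÷ host miRNA reads, then repeat with S + E, since E's size is poorly known and it may contain real siRNAs. Without a peak near 22 nt on both strands, S remains only siRNA-sized.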